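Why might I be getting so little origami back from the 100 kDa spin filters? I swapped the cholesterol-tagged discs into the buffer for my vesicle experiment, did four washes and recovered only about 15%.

Most likely the cholesterols are making the discs aggregate and stick to the filter, with losses compounding at each wash. If your vesicle buffer is low in magnesium and other salt, the discs may also be falling apart.

Run a gel of the starting stock, unfiltered discs diluted into the new buffer, retentate and flow-through. Material in the well suggests aggregation, smearing in the new buffer suggests damage, and missing material suggests adsorption. For damage, try about 500 mM NaCl first, since magnesium can stick even untagged discs to vesicles. That doesn't preserve every design, so check by AFM and restore up to about 5 mM MgCl2 if needed.

Ideally, exchange untagged discs first, then hybridise the cholesterol strands at a small excess per site. Otherwise, pre-rinse the filter, wash only twice at 2,000 to 4,000 g, stay above 100 µL and rinse the membrane by pipetting before collecting. Dialysis is a gentler fallback. Avoid detergent, which can disrupt your vesicles.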